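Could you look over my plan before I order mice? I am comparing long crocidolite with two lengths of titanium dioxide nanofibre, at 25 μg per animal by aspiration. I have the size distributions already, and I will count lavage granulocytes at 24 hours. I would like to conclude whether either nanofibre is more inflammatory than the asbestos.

Lavage counts come from loose cells in whichever airspaces the saline enters. Crocidolite may congest tissue and hold cells back, so it could falsely rank below a nanofibre.

Order additional mice for each group, vehicle included. At 24 hours, fix their lungs unlavaged and score every lobe blind for infiltrates, early granulomas and interstitial thickening. Declare a nanofibre worse only if sections and counts agree. If crocidolite gives heavy lesions but few cells, present both and leave the comparison unresolved. This reversal is sparsely documented, so let your own sections test for it.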